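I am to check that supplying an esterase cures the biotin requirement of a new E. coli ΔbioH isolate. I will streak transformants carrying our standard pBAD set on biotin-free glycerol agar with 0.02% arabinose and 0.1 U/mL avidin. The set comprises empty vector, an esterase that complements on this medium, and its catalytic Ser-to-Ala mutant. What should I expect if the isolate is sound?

Stray biotin is the obvious worry, but the avidin is there to bind it.

What catches my eye is an overproduced, disabled enzyme in a test that responds to traces. Many feeble copies can satisfy a tiny demand, and cells need so little biotin that an induced nucleophile mutant can grow. If I were assigning catalytic residues, that could make an essential serine look dispensable, and I would score without arabinose, provided that the wild type grew.

My question, though, concerns the host. It is answered by comparing the wild-type esterase with the empty vector, and neither streak contains any mutant protein. Whatever the third streak does, the verdict stands.

I will use the induced plates as planned. I expect growth with the wild type and none with the vector, and will accept the isolate on that pattern.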